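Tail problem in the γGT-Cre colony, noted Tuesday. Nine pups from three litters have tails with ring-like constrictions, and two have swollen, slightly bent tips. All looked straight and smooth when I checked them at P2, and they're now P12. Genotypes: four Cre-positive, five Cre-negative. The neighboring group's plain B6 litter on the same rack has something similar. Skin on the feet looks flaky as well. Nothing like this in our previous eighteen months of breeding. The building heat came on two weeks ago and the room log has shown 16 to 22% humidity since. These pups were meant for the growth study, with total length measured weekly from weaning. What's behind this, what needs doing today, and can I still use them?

This is almost certainly ringtail from the dry air. Ring-like constrictions and flaky feet in sucklings are typical, and 16 to 22% humidity is well below the recommended 30 to 70%. The timing fits the heating, and affected Cre-negative pups and the neighbors' B6 litter argue strongly against your genetics.

Have the vet see them today, especially the two with swollen tips, because constrictions can cut off circulation. Check toes as well. Darkening, cold or ulcerated tips need prompt attention and may require pain relief and amputation. Ask about applying a thin smear of lanolin once or twice daily, then photograph the tails and recheck daily. Existing grooves may persist, but new ones should stop appearing.

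Also ask facilities today to bring humidity to 40 to 60% and check for overheating. An approved portable humidifier or a move to a better room will bridge the gap. Add nesting material, put a hygrometer at cage level, and tell the neighboring group. If new cases appear after humidity recovers, have the vet look for infection and review the diet.

You can probably keep most of the pups, provided they are gaining weight normally, but their total length is unreliable because damaged tails may grow poorly or lose their tips. Switch the whole study to nose-to-anus length and body weight now, with femur or tibia length at the endpoint. Record tail length separately if you need to compare with earlier data, and use ear punches for any further genotyping.

Set exclusion criteria before weaning, such as necrosis, amputation or faltering weight, and apply them regardless of genotype. Record ringtail severity, compare within litters, and run the analysis with and without these three litters, since even their normal-looking pups shared the exposure. Keep the breeders going so that you have replacements raised at normal humidity. If total length must remain the primary endpoint, use those later litters instead.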